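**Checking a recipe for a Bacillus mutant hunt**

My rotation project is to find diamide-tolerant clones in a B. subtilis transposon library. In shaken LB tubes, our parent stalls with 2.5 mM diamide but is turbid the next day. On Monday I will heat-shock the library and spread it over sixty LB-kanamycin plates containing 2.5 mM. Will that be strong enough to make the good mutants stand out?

**Best answer:** Run a small plate titration around 250 µM before pouring the sixty. Use 0, 60, 125, 250, 375 and 500 µM in fresh agar, keeping Monday's heat shock, kanamycin and cell density. Select whichever leaves well-separated colonies and no satellites after 40 hours.

Your 2.5 mM could stop even the tolerant clones. Cells in a tube likely exhaust diamide between them, but a lone cell keeps receiving more from the surrounding agar. Do not simply divide by ten and skip the titration, since halving the best dose can allow satellites and doubling it can eliminate colonies.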